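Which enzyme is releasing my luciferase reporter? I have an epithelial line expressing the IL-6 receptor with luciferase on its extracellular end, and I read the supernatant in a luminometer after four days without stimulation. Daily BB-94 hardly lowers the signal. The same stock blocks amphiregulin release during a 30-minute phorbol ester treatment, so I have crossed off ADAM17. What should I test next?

Data like these can arise either because another route releases the reporter or because ADAM17-dependent release continues in the presence of the drug. The latter can happen over days, even with high, replenished doses. Incomplete inhibition and poor access to the cleavage compartment are possible explanations, but neither is established. Your amphiregulin control only demonstrates inhibition of acute cleavage of a different substrate.

Evidence for this problem is limited to one receptor and cell type, so test your own line. Make stable populations with two independent ADAM17 shRNAs, and include non-targeting, empty-vector and untransduced controls. Confirm protein loss on days zero and four. Across at least three biological replicates, calculate 1 − (knockdown ÷ non-targeting control) from supernatant luminescence per cell. Lysate readings cannot substitute for this.

A fall with both hairpins puts ADAM17 back on your list. Crossing it off requires strong depletion and unchanged release, with a confidence interval excluding a meaningful effect. For support, overexpress TIMP-1, TIMP-2 and TIMP-3 individually while monitoring caspase-3. A response confined to TIMP-3 fits ADAM17.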